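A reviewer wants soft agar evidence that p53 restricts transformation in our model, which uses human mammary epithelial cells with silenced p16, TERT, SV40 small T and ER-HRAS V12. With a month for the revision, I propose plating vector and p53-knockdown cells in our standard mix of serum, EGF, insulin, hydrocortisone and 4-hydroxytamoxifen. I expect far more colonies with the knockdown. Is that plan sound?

That mix will make p53 look unimportant, because continuously supplemented vector cells already form many colonies. Starting without EGF, insulin and hydrocortisone gives fewer control colonies and a clear knockdown excess, though its advantage is not established by direct comparison.

Plate washed cells with 10% serum and induce immediately with 500 nM 4-hydroxytamoxifen, leaving the three supplements out of every layer. Restore them in fresh inducer-containing overlay after three days, refeed after a week, and count at two weeks. Use this schedule for the revision, and state that your conclusion applies after transient supplement withdrawal.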